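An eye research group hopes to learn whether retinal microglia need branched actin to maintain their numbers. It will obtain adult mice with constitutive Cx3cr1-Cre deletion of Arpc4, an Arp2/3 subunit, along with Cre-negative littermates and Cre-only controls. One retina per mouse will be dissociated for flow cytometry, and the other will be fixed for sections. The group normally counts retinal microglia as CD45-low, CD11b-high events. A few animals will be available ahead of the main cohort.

**1. If the mutants gave fewer events in the normal gate, would that demonstrate cell loss?**

It would not. In the brains of adult mice with this deletion, microglia become reactive, stay CD45-low and split into CD11b-high and markedly CD11b-low populations, so the normal gate captures only one. That finding does not establish what happens in the retina. If retinal cells behave likewise, though, the group would mistake dimly stained cells for absent ones. The early animals should be used to settle the gate.

**2. How should that first run be performed?**

Stain retinas from a few mutants and both kinds of control in one session. Select live, single CD45-positive cells, then remove T cells, B cells, monocytes and neutrophils using CD3, CD19, Ly6C and Ly6G. Do not demand the microglial markers P2RY12 or TMEM119, because both drop in the mutant brain and could exclude cells here as well. Display CD11b from background to its brightest values, and compare CD45 intensity across genotypes. The first thing to try for locating background is a sample given every antibody except anti-CD11b.

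In the fixed retinas, check that the microglial marker IBA1 labels the cells identified by the nuclear marker PU.1, in mutants as well as controls. Then score CD11b within IBA1-positive cells. If IBA1 proves unreliable, begin by trying PU.1-positive cells within the neural retina. Percentages from sections need not equal those from flow, since recovery and sensitivity differ.

**3. How does the outcome determine the main analysis?**

If there is no extra population and the normal gate contains the mutant cells, retain it. If CD45 is higher in mutants, extend the gate and establish the identity of the added cells. If a CD11b-low population appears in mutants alone, describe it by its markers without presuming its origin. In that case, use the broad gate for the whole cohort and report both populations' counts, shares and intensities for each mouse.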